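## Immediate re-arming can hide differences between rewards

When an animal can earn a brief reward again as soon as it ends, rewards of different sizes can support similar response rates. In mice pressing a lever for optogenetic stimulation of ventral tegmental area dopamine neurons, 25 Hz trains of 4, 8 and 16 pulses sustain similar pressing if the lever re-arms immediately. A 1 s lockout after each train, during which presses earn nothing, separates them. Pressing stays high for 16 pulses, is intermediate for 8, and falls to floor for 2 or 4.

Similar rates under immediate re-arming therefore do not show that trains are equally reinforcing. The likely reason is that mice are already pressing about as fast as they can, while only stronger trains sustain pressing across a wait. Longer trains may also directly evoke more presses, so the separation could partly reflect activation rather than reinforcement.

Immediate re-arming still reveals large differences in light intensity or frequency, and it separates 2 pulses from 8.

## Add a short lockout after train offset

To compare train lengths, establish stable pressing with immediate re-arming, then use a 1 s lockout timed from the end of each train. Compare presses rather than trains earned, which the schedule caps. The lockout will not rank weak trains that all fall to floor.

This works in experienced male mice with uncued 10 ms, 20 mW pulses. It isn't established that 1 s is optimal, or that the separation extends to other animals, stimulation settings or cued tasks.

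## Waits and ratios behave differently across labs

Results differ between labs. Waits of 3 or 10 s suppress pressing for all these trains in one mouse setup, yet gradually trained rats keep pressing on 20 s intervals for longer, higher-frequency trains. The reason is unknown.

Check your setup by comparing your shortest and longest trains in the same animals at 0 and 1 s lockouts, in counterbalanced order, using press rates outside stimulation. A gap that appears or widens at 1 s indicates that immediate re-arming hides differences.

Requiring several presses per reward is another workable approach. Requiring 15 collapses pressing for a 15-pulse, 25 Hz train in mice, but in rats earning 1 s trains, random ratios averaging 5–10 separate 50 Hz (strong pressing) from 20 Hz (weak pressing). That evidence concerns frequency rather than train duration, so pilot moderate ratios with your own trains too.

By default, start near a 1 s lockout when comparing train lengths, and adjust it from your pilot.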